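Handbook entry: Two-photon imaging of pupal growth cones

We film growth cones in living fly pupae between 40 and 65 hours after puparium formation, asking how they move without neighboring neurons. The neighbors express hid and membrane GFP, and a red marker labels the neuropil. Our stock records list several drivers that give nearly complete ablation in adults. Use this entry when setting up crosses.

Membrane can outlast Hid onset by days, with perhaps half remaining after 50 hours despite near-total adult loss. That estimate rests on few brains, so check each line.

1. Image candidates and controls at 40, 52 and 65 hours, because adults conceal differences in speed. Include a driver active by pupariation.
2. Compute R = mean GFP / mean red signal in matched regions and depths, to offset brightness differences.
3. Calculate loss = 1 − mean R(ablated) / mean R(control) within each age, because expression changes.
4. Choose the greatest loss during filming that preserves the neuropil, because remnants may still guide growth cones.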